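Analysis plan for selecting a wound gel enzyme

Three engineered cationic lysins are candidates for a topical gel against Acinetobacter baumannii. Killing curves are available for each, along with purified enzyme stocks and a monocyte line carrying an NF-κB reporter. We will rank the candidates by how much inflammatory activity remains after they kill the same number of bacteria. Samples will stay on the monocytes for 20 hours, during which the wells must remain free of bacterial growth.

The usual first choice would be to sterilize every sample through a 0.22 µm filter. That can erase the response to lysin-killed bacteria, possibly by retaining enzyme-bound aggregates, so we might select whichever candidate clumps debris best. Support for this effect is limited, and we will measure it separately for each enzyme. The ranking will rest on unfiltered material.

1. We will establish a dose and time that leave no colonies, then treat equal numbers of washed bacteria in endotoxin-free buffer.
2. We will reserve whole lysate and centrifuge the rest at 6,000 × g for five minutes, an unvalidated starting condition. One portion of supernatant will be filtered for comparison.
3. We will plate 100 µL of every fraction with residual lysin neutralized and incubate at 37°C at least overnight. Acceptance requires no colonies, with a detection limit near 10 CFU/mL. Failed preparations will be repeated with stronger treatment or fewer bacteria.
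4. We will resuspend each fraction and add 20 µL to 180 µL holding about 50,000 monocytes, with antibiotics to which the strain is susceptible. Several dilutions will run in triplicate for 20 hours.
5. Controls will comprise buffer, each lysin alone, known agonists and untreated culture filtrate. Activity in that filtrate will not count as evidence that lysates tolerate filtration. We will also measure monocyte viability, because toxicity could make a candidate appear less inflammatory.
6. We will divide signals by the vehicle signal to obtain U for unfiltered supernatant and F for its filtrate. Where U clearly exceeds 1 and readings are in the linear range, fractional loss will be (U − F) / (U − 1). Whole lysate and supernatant will be compared likewise.
7. If centrifugation removes activity for any candidate, all three will be ranked on whole lysate. Any result obtainable only after filtration will be flagged as a possible underestimate.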